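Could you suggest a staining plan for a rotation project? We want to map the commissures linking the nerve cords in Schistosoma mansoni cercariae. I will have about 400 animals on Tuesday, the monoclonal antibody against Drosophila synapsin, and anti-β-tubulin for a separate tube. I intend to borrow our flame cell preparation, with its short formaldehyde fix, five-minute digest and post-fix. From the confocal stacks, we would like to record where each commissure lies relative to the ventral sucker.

A map made that way could omit commissures that are really there. Proteinase K treatment weakens synapsin staining in these larvae and often removes neural tubulin labeling. The protonephridia still label for tubulin, so the slide looks successful.

Divide Tuesday's animals before fixing them. For the synapsin tube, proceed as follows.

1. Fix for 2 hours in artificial pond water containing a final 4% formaldehyde.
2. Permeabilize in PBS with 1% SDS for 20 minutes, with no enzyme or post-fix.
3. Rinse, block and apply your synapsin monoclonal.
4. Wash, then add peroxidase-conjugated secondary at 1:100 for 2 hours at room temperature.
5. Wash for 2 hours and develop with fluorescein tyramide at 1:50, which gives better signal-to-noise than Alexa Fluor secondaries.

For the tubulin tube, keep the 20–25 minute fix and drop the digest together with its SDS and post-fix. The enzyme probably damages the epitopes, but those accompanying steps have not been ruled out. Map your commissures only in animals spared the entire treatment.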